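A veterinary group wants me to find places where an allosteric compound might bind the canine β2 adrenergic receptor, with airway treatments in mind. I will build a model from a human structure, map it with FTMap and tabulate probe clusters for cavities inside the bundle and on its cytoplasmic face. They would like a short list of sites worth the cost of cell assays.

My habit would be to cross out everything below 16 clusters. That rule belongs to soluble proteins, however, and the real intracellular site of human β2 can fail it in modulator-free structures. With genuine GPCR pockets scoring as low as ten or so, I have no grounds for imposing it on the dog receptor.

I will give the seven-helix domain to FTSite as well as FTMap and take the three leading sites from each. For every cavity I will also combine counts from hot spots centered less than 5 Å apart, then add whatever moves into the first three. That is useful at some known sites, although unproven as a way to discover others. The adrenaline pocket and lipid sites come off the list.

Ranking has mainly succeeded on modulator-bound crystal structures, so I cannot expect as much from a homology model. I will also map a human modulator-bound structure with its ligand deleted, and bring in another method if both programs rank that pocket below third. Then I will recommend assays for every remaining candidate.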